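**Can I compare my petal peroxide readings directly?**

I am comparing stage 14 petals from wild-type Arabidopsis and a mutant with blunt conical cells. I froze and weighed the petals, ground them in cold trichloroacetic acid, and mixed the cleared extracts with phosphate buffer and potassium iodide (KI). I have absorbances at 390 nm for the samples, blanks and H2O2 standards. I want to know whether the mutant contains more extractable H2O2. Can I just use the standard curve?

**Best answer**

The usual approach is to measure H2O2 alone, and its flaw appears when living tissue is dosed with KI for days. Arabidopsis buds treated that way can produce petals with a higher superoxide signal, so a phenotype cannot be assigned solely to peroxide loss. Labs report mixed results on this, and anyone dosing plants should check by staining mock and treated tissue for both species.

Your KI went into an acid extract after the petals were dead. It serves as the detection reagent, and there are no living cells to respond to it. You can go ahead with the standard curve.

1. Subtract the appropriate blanks, and fit absorbance against concentration for the standards.
2. Calculate each extract's concentration as (corrected absorbance − intercept) / slope, staying within the linear range.
3. Multiply by the extract volume and any dilution not shared by the standards, then divide by fresh weight.
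4. Compare the genotypes using independent extracts as replicates.

Report the result as extractable H2O2 per gram. Your question needs no superoxide stain.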